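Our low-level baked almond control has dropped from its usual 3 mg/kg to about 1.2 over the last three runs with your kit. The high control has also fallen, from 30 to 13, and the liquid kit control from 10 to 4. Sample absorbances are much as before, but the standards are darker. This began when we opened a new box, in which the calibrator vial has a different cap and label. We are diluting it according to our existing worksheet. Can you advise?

Most likely the new calibrator is more concentrated, or ready to use at a different strength, and your worksheet no longer matches. All three controls read about 40% of normal with darker standards, suggesting standards roughly 2.5 times too strong.

- Compare the new label and insert with your worksheet, checking concentration, units, reconstitution volume and dilution.
- Run freshly prepared standards following the new insert, alongside the controls and any old calibrator. Controls returning to about 3, 30 and 10 would confirm it.
- If the instructions match or controls stay low, send us both lot numbers, label photos and raw absorbances, as the vial may need replacing.

Hold results from those three runs and review any already reported, since samples will be underestimated too. Rerun them rather than applying a correction factor.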